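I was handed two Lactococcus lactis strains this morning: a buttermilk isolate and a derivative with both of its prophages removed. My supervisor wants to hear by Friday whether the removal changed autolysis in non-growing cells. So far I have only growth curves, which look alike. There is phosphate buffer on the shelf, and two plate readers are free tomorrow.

Most people would first add Triton X-100 at 30 °C to get quick curves. But if these prophages influence lysis through the membrane, permeabilizing it could hide their effect. Plain buffer at 30 °C might just give me two flat lines. I need another way to speed things up.

I'll set one reader to 30 °C and the other to 37 °C, splitting three cultures per strain with and without 0.05% Triton in each. The warm wells without detergent will be my key comparison. I won't report "no difference" before seeing substantial lysis there.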